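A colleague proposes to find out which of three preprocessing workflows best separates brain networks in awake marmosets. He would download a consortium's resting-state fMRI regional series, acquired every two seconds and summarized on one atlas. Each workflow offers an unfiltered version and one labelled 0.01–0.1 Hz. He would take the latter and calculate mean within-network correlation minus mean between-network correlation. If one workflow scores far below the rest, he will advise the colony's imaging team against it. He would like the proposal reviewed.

Using the same animals and atlas is sound, but the ranking also assumes that each label describes what was done. That assumption fails in the human ABIDE I release. There, NIAK's "filtered" regional series without global signal regression are unfiltered duplicates, while CCS, CPAC and DPARSF's are band-passed. The marmoset archive may be entirely correct, but a similar slip would turn part of his workflow ranking into a comparison of filters.

He should add these steps.

1. Fetch both variants from every workflow for a few animals. Calculate the maximum absolute value of filtered minus unfiltered. Zero means that the option changed nothing.

2. Plot both power spectra. Sampling every two seconds gives frequencies up to 0.25 Hz, so look for a sharp drop above 0.1 Hz. This distinguishes two filtered copies from two unfiltered ones. A gentle slope proves little, because unfiltered fMRI is mostly slow, and drift removal can explain missing power at the lowest frequencies.

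3. If only the filtered variant has the drop in each workflow, accept the labels and run the original analysis.

4. Otherwise, confirm the fault across animals and match the inputs. If the affected workflow's variants are both filtered, use filtered series throughout. If neither is, use unfiltered series throughout. Should he then need band-limited data, the first thing to try is one filter applied to all of them.

5. Calculate the workflow gaps before and after matching. Awake animals can move considerably, so he should measure the filter's contribution before calling it small.

6. For any large remaining gap, check region order and alignment. Then vary nuisance regression, high-motion frame removal, slice timing, intensity normalization and registration one at a time. In ABIDE I, matching leaves NIAK's connectivity much weaker, so finding a filter fault does not finish the investigation.

I recommend approving the project with these additions, and basing the team's advice on the matched scores.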